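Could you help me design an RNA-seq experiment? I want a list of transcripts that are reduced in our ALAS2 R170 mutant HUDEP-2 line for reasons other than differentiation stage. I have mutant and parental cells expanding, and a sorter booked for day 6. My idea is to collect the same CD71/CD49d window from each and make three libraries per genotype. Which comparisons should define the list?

Settle the staging before you make libraries, because a shared window does not guarantee a shared stage. At day 6 these mutants display less CD71 and CD49d than wild type, as older cells would, while their stained slides contain a smaller fraction of mature forms. Your list could therefore include the very stage differences you hoped to remove.

1. At every harvest, run your flow panel and count stages on May-Grünwald-Giemsa slides. Favor nuclear condensation as a precaution, since cytoplasmic color follows hemoglobin.
2. For a workable bulk comparison, collect unsorted day-6 mutants, day-6 parental cells and an earlier parental sample, for example from day 4.5.
3. Confirm on the slides that the early sample looks no more mature than the mutants, and adjust its timing to your protocol.
4. Test the mutants against each parental sample separately.

These populations will still be mixtures of stages, but delay alone is an unlikely explanation for a transcript that falls below both controls. Build your list from those transcripts, and publish both staging readouts with it.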